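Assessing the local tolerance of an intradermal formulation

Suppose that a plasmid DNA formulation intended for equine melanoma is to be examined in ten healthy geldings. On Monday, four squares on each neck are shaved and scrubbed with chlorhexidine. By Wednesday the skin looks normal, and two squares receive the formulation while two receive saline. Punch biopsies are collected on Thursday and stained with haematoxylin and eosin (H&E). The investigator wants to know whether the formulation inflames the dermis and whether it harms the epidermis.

Sections obtained in this way record the preparation of the skin as well as the injection. Three days after shaving and scrubbing, horse skin can have microscopic ulcers despite looking normal. The saline squares therefore cannot be presumed intact, and their damage may conceal an epidermal effect of the plasmid.

The most valuable step is to limit this injury. Clip gently before injection, and postpone shaving, which eases sectioning, until immediately before biopsy. Inflammation should then have little time to develop, although this remedy is untested.

Prepare all injection sites identically, including any local anaesthetic. Also sample prepared but uninjected skin and untouched skin, since the difference between them reveals what preparation did. Include horses given only vehicle, because a systemic response may raise cell counts at a treated horse's saline sites.

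Where shaving and scrubbing have already been done, expect a background of focal epidermal ulceration with mixed perivascular dermatitis. Lymphocytes predominate, macrophages lie around vessels and beneath ulcers, and neutrophils vary, sometimes spreading through the deep dermis. Saline sites may swell mildly.

Score the epidermis, papillary dermis and reticular dermis separately on coded slides. H&E scores may not separate plasmid from saline, so stain for calprotectin and average the positive myeloid cells over five random fields per dermal layer. Exclude epidermis and hair sheaths, which also stain. Compare treated and control sites within each horse, looking particularly at the reticular dermis.

Finally, attribute ulcers to the formulation only if they exceed the background. Similar ulceration at uninjected, saline and treated sites points to preparation, and it leaves epidermal safety unproven.

The evidence is limited and does not separate shaving from scrubbing. Estimate ulcer frequency and healing time with pilot biopsies, and do not assume the same injury in other species or in skin that was only clipped.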